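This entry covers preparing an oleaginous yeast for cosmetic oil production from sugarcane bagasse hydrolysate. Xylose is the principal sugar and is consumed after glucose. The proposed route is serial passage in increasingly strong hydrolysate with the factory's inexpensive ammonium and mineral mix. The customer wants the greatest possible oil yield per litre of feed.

1. Grow the parent in the strongest hydrolysate it tolerates, with factory mix or yeast extract, and measure xylose at transfer. Engineered Saccharomyces evolved on cheaply supplemented sulfite liquor can leave most xylose unused, and this yeast might too.
2. Keep the mix if xylose runs out at every strength, since extract is then unnecessary.
3. Otherwise, add several lines with 10 g/L extract, transferred at about OD600 20 or above. In Saccharomyces, this combination yields some xylose consumers.
4. Because gains don't always carry over, advance only isolates that consume xylose in factory medium to oil trials.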